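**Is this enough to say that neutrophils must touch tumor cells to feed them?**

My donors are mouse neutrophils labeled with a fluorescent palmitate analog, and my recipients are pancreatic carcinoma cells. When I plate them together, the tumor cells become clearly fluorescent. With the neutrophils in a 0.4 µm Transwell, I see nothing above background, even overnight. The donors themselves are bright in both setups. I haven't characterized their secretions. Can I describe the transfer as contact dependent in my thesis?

**Best answer**

Not yet, because your Transwell changes two things. It prevents contact, and it sieves whatever the neutrophils shed. Albumin-bound lipid and 30–150 nm exosomes can cross, while bigger microvesicles and released lipid droplets may be left behind. That loss could be enough to erase your signal. The missing condition is unfiltered conditioned medium.

1. Culture labeled, washed neutrophils without dye for roughly 24 hours, and set aside their final wash. Check viability, since neutrophils are short-lived.
2. Remove cells with a five-minute spin at 300 × g. Recover the supernatant together with any floating lipid, and make sure under the microscope that no neutrophils remain. **Use it fresh, with no harder spin and no 0.22 or 0.45 µm filter.** Routine cleanup can recreate the very problem you are testing.
3. Put about 500 µL on each well of tumor cells in a 24-well plate.
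4. Alongside, set up Transwells at an equivalent donor-to-recipient ratio, and wells receiving the final wash. You can add 1 or 3 µm inserts, but watch for neutrophils crawling through.
5. Push a portion of the same supernatant through a 0.4 µm filter and test that too. Filter albumin-bound probe separately to check for adsorption.
6. Image at 6 and 24 hours, continuing if fluorescence is still developing. Confirm internalization with confocal stacks.
7. Subtract background and compute the fraction removed as 1 − (filtered intensity / unfiltered intensity).

Provided the wash control is dark, uptake from the supernatant rules out a contact requirement. A positive Transwell as well would mean that some carriers are small, whereas a negative one hints at large carriers. Only if both fail while parallel mixed cultures succeed should you suggest contact dependence.

Evidence for this sieving effect is limited, and carrier size has been inferred rather than measured. Isolate the particles and look at them before your thesis calls them vesicles or droplets.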